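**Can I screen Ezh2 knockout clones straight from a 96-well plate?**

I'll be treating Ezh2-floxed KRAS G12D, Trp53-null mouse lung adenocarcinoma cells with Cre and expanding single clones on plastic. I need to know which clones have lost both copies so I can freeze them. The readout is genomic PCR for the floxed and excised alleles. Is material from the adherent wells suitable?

Yes. Growth format matters in these cells when you use expression to infer what EZH2 represses in a tumor, because deletion raises Hox RNA in monolayers and not in tumoroids or tumors. Your readout is genomic DNA. An excised allele is the same allele however the clone is grown and whichever genes it transcribes.

Split the plate, lyse one copy, and run your usual genotyping PCR. Expand and freeze the clones that give the excised band and no floxed band.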